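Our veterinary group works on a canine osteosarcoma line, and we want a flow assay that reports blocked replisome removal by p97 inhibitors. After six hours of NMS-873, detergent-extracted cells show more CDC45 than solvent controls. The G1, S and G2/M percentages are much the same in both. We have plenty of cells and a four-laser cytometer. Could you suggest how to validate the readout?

The main thing to validate is that your treated cells actually get through replication. In human lines, this length of p97 inhibition seems to halt all phases at once, leaving each with its usual percentage. Forks stuck partway still contain CDC45, so your assay could score arrest as blocked removal. I cannot assume dog cells behave identically, and even the human arrest outside S phase is inferred from markers, so measure it at your working dose.

Start with a pilot to learn how long solvent-treated cells need to clear S phase. Then label a set of flasks with 10 µM EdU for 30 minutes while they are still drug-free. Fix one as the baseline. Rinse the rest, add NMS-873 or solvent, and collect pairs at three hours, six hours and the pilot time.

Stain for EdU, DNA and phospho-histone H3. Gate on labelled single cells, setting aside those that have divided and returned to G1. Subtract the G1 peak from their mean DNA signal, then divide by the distance between the G1 and G2 peaks. The baseline should be around 0.5, and you need to see the solvent samples heading towards 1. The key comparison is how much this number grows with and without drug. Also count the labelled cells that reach 4N or reappear in G1.

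In separate flasks, give EdU only at the end to measure synthesis. I would expect both that signal and the phospho-histone H3 fraction to drop. Be careful if you define G2 by CENPF or nuclear size, since the drug can reduce both.

If the labelled cells travel normally and synthesis holds up, surplus G2 CDC45 is a reasonable readout of failed removal. If they fall behind, it may mix stalled and terminated replisomes, and matching DNA content will not separate them. Deplete LRR1 or UBXN7 as a more specific reference, checking that EdU incorporation stays normal in your line.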